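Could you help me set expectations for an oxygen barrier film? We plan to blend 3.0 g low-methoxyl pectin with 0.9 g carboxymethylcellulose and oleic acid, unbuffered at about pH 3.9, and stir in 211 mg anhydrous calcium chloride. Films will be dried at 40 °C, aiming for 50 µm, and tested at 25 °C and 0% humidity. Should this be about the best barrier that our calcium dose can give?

Most people would worry about moisture softening the film, but your dry test removes that concern.

I would look instead at an ingredient chosen for only half of what it contains. A salt brings in two ions, and in an unbuffered mixture the choice of partner can decide where the pH settles. If the wanted ion binds to groups whose pKa lies nearby, a small shift changes how many are available.

Calcium bridges pectin through ionized carboxyl groups, with a pKa near 3.5. The chloride takes a blend like yours down to about that pH, leaving only half of them charged. You may therefore get a leakier film than this dose allows, and mistake it for the limit of pectin.

At equal calcium, the counter-ion can change the oxygen barrier. Propionate and acetate are weakly basic, raise the pH to about 4.8 and 4.4, and can lower permeance, probably because more carboxylates can crosslink. Results differ between labs, so test this on your blend. Replace the chloride with 354 mg anhydrous calcium propionate, which supplies the same 1.9 mmol. Dissolve it in 25 mL water, add it gradually with vigorous stirring, and stir for 30 minutes at 75 °C. After cooling, look for pH 4.4–5.0. Cast replicates alongside your chloride recipe, and compare permeance multiplied by thickness.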